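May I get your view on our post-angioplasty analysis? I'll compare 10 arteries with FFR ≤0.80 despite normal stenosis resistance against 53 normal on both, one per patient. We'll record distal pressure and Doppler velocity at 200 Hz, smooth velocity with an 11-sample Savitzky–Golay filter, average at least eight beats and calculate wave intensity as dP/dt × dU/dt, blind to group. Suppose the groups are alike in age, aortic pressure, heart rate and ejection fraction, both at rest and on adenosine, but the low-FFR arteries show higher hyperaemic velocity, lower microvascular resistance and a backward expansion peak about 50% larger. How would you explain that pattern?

Let's follow an arteriole downstream of the treated segment. It goes briefly ischaemic during balloon inflation, dilates on reperfusion, may receive some debris, and recovers its tone over the next few minutes. Then adenosine relaxes it again. Could we simply be catching some beds in lingering reactive hyperaemia? That would matter for resting flow, but adenosine drives both groups towards maximal dilation, leaving little room for it to add more. Debris could raise resistance in some comparison arteries, but it would not produce high flow in the ten.

Now we follow the blood through the stent. The pressure drop equals stenosis resistance times velocity. As a rough illustration, with a normal resistance of 0.5 mmHg per cm/s and an aortic pressure of 90 mmHg, 30 cm/s costs 15 mmHg and gives an FFR of 0.83. At 45 cm/s, we lose about 23 mmHg and get 0.75 through the same segment. Our group definition therefore tends to select fast flow, so the velocity difference is partly built in, though physically real.

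Next, our small vessel is squeezed in systole and released as the muscle relaxes, generating the backward expansion wave. A widely dilated bed turns that release into a greater acceleration of blood. Since dU/dt is in our formula, a 50% larger peak needs no stronger relaxation, and the matched pressure, rate and ejection fraction give us little reason to invoke any. Could smoothing create the difference? The 55 ms window will blunt peaks, but similarly in groups with similar heart rates, so a gap this large is unlikely to come from it.

We would explain the pattern as a well-dilating, low-resistance microcirculation drawing high flow through an adequately opened artery. That flow lowers distal pressure and FFR, and the larger suction wave is another expression of the same physiology. In these ten arteries, low FFR does not by itself indicate a flow-limiting residual stenosis.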